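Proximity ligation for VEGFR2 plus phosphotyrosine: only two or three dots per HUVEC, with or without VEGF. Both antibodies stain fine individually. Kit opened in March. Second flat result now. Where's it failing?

My first suspect is that the phosphorylation is missing by the time you fix, followed by failed PLA reagents. Two or three dots is about background, and good individual staining doesn't show that VEGFR2 was activated.

- The stimulation may be weak or mistimed. Use early-passage HUVECs, starve for about four hours in 0.5% serum without growth supplements, then give fresh VEGF-A165 at 50 ng/mL for 2, 5 and 10 minutes.
- Phosphatases may be erasing the signal. Fix immediately in 4% formaldehyde, with 1 mM activated orthovanadate in any rinse.
- The ligase, polymerase or ATP-containing ligation buffer may have deteriorated, though handling matters more than the March opening. Replace suspect reagents, add enzymes just before use, and keep samples humid at 37°C.
- The antibodies may not work as a pair. Confirm that they come from different species and match your PLUS and MINUS probes. An intracellular VEGFR2 epitope is preferable because it lies nearer the phosphotyrosines.

Next run, blot a parallel well for pY1175 VEGFR2 and include a known positive PLA pair, such as VE-cadherin and beta-catenin, plus single-primary controls. A flat blot points to the cells or VEGF, and a failed positive pair points to the kit or its handling. If both work, switch to total VEGFR2 paired with a pY1175-specific antibody. If that is also flat, try a VEGFR2 antibody against a different epitope, in case yours binds the phosphorylated receptor poorly in fixed cells.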